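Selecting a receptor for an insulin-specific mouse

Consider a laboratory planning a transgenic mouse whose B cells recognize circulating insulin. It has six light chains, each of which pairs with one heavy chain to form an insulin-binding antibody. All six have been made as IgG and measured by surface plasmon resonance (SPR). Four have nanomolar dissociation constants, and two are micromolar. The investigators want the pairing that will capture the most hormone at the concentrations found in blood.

SPR is useful for separating very weak binders from strong ones, but it leaves severalfold differences unresolved. An antibody that looks weaker as soluble IgG may retain antigen much longer as a B cell receptor, even when the antigen is monomeric and receptor numbers are equal. The choice should therefore be made on B cells.

1. Transduce each light chain into IL-7-cultured marrow from RAG-deficient mice carrying the heavy-chain transgene. Include a nonbinding receptor.
2. Stain surface immunoglobulin with a Fab, which avoids crosslinking, and apply the same narrow gate throughout.
3. Titrate singly biotinylated insulin from 0.1 nM to 10 µM, including mouse insulin. Remember that insulin self-associates at micromolar concentrations.
4. Repeat with unlabeled insulin, detected by a noncompeting antibody after quick, identically timed washes. Subtract background and divide by the corrected signal at saturation. This occupancy reflects both binding and retention.
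5. Load labeled insulin, add excess unlabeled insulin, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.
6. Rank by occupancy near physiological concentration, with half-life as support. This is the deciding step, and it overrides SPR.

To check function, preload cells with low-nanomolar biotinylated insulin, crosslink with avidin, and record calcium, using anti-IgM as a positive control. Do not rank on responses to high doses of soluble insulin, which can favor a receptor that releases it faster.

Before making the line, transfer cells into the intended strain. About a week later, stain spleen and pancreatic lymph node cells for bound endogenous insulin, since capture can depend on the host.

The evidence for rank reversal is narrow and lacks a direct comparison in animals. Its cause is unknown, and isotype, membrane context and SPR error may all contribute. Membrane expression cannot be assumed to strengthen binding, so each candidate needs its own measurement.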